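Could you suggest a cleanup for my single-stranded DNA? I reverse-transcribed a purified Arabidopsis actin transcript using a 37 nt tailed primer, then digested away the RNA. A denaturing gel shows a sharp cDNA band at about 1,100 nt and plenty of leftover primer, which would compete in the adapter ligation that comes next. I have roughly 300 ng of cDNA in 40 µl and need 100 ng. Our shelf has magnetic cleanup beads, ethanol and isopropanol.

Most people would start with an ordinary 1.8× bead cleanup, and that is the right choice here.

The ordinary recipe falls short when the strand to be recovered is only about 20–70 nt long. Such strands need a carefully chosen isopropanol concentration, and even 40% leaves most of a 37-mer unbound. Your cDNA is 1,100 nt, however, so the PEG and salt in the bead suspension are enough to capture it. The only short strand is the primer you want to lose. Leave the isopropanol on the shelf.

Bring the beads to room temperature, add 72 µl to your 40 µl sample, and mix thoroughly. After ten minutes, separate them on a magnet and draw off the liquid. Rinse twice with fresh 80% ethanol, air-dry briefly, and elute in 20 µl of low-salt buffer.

You need only a third of the input, which leaves a comfortable margin. Quantify with a single-stranded DNA assay, and run a little on another denaturing gel. If primer is still visible, repeat the same cleanup.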